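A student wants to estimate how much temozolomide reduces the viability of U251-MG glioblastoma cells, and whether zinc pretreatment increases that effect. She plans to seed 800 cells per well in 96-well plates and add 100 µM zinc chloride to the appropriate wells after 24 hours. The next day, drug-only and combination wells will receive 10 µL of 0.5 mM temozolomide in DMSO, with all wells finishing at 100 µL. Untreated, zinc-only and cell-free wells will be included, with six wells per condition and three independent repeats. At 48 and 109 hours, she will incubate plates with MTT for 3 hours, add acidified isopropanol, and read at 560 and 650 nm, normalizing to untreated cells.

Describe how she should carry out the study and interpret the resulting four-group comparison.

I'll follow the drug from its tube into the well. Ten microlitres of 0.5 mM stock in a final 100 µL gives 50 µM temozolomide, which is reasonable. But the solvent goes in too, giving 10% DMSO. The temozolomide breaks down within hours in medium, leaving DNA lesions that take rounds of replication to matter. The DMSO stays for the whole 48 or 109 hours.

Is that enough to change the answer? Cells usually tolerate roughly 0.1 to 0.5%, and a few percent for days strongly inhibits growth. At 10%, I expect most of these sparsely seeded cells to die or stop growing. Neither the untreated nor the zinc-only wells receive solvent, so all that damage would be credited to the drug.

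Next I follow the MTT. Few surviving cells means little formazan, so drug-only and combination wells should both read near the blank, especially at 109 hours. Subtracting the 650 nm reading and cell-free background cannot separate the causes. Temozolomide would look very potent, and zinc would have almost no room to add an effect. A 10% DMSO control would expose the problem but would not restore that room.

As written, then, the comparison cannot answer either question. I would have her prepare a 50 mM stock in DMSO, dilute it 100-fold in medium immediately before use, and add 10 µL to 90 µL. That gives 50 µM drug and 0.1% DMSO. The control and zinc-only wells should receive the same DMSO, and zinc should be retained or removed identically in both zinc groups.

She can keep her schedule, checking that controls remain within the linear MTT range, then subtract blanks and normalize to vehicle. Drug-only divided by vehicle gives the fraction remaining after temozolomide. If combination divided by zinc-only is lower than that fraction, zinc enhances the effect. I would expect the drug's effect to be clearer at 109 hours.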